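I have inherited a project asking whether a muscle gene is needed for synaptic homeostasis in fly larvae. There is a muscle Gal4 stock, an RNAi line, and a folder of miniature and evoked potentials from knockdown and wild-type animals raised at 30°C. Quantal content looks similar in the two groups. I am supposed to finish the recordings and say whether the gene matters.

What would these larvae look like without the knockdown? They would still carry Gal4, and at this temperature a muscle driver can take a third or more off quantal size while release rises by about half to compensate. Wild-type quantal content might therefore mean that compensation has been lost. Even with a driver control added, I would miss that if I insisted on a difference from both controls.

First I need fresh crosses, reared side by side at every temperature I use: wild type, heterozygous driver with a neutral hairpin, the hairpin alone, and the knockdown. I will favour 25°C if expression is adequate.

For each junction, I will divide mean evoked amplitude by mean miniature amplitude to get quantal content. My first comparison is driver against wild type. The expected offset comes from a single laboratory and was not tested with RNAi, so I need my own value. Next I will test knockdown against driver, and hairpin alone against wild type to catch leak or insertion effects.

I will call quantal size relative to the driver m, and relative quantal content q. If m drops, q near 1/m with an unchanged evoked potential means complete compensation. Anything between 1 and 1/m is partial, and 1 or less means nothing extra. If m stays near 1 while quantal content slides toward wild type, I must consider lost compensation alongside lower baseline release.

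Would a failure implicate the gene? It would not yet, since junctions with impaired receptors can stop compensating in the heat. I will repeat it at 25°C and verify knockdown, or weaker Gal4 could masquerade as recovery. I also need to see a comparable receptor impairment compensated under my conditions. Finally, I will measure input resistance and count boutons, as warm rearing can lower both.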